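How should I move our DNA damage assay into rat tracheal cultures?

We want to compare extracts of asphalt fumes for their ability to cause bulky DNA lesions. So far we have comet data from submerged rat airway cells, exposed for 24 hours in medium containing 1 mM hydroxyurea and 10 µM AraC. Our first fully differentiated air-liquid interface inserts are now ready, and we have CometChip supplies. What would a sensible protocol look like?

Best answer: Comet tails arise when DNA containing breaks migrates out of the nucleoid. Bulky adducts give little signal until repair cuts them out, and hydroxyurea (HU) and AraC keep those cuts from being filled. The tail therefore reflects both your extract and any damage the inhibitors cause themselves.

In differentiated bronchial cultures, your recipe raises that background even though monolayers tolerate it. The reason is unknown. Begin at 0.25 mM HU/2.5 µM AraC, and verify it, since these values come from one laboratory's bronchial work and may differ for rat trachea.

1. Prepare basal media containing 0, 0.125, 0.25, 0.5 and 1 mM HU, with a hundredfold less AraC. Leave them on throughout the 24 hours.
2. Rinse away mucus. At each level, apply vehicle or about 0.57 µg/cm² benzo[a]pyrene apically in buffered saline with 0.5% DMSO. Surface dose is concentration × volume ÷ area, so a 0.33 cm² insert takes 25 µL of 7.5 µg/mL.
3. Scrape, then digest in 0.025% trypsin with 0.75 mg/mL collagenase for 10 minutes at 37°C. Add trypsin inhibitor, disperse, dilute and load into 40 µm microwells, minimizing time at room temperature.
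4. Run the alkaline assay and take each insert's median percent tail DNA. Select a pair that reveals benzo[a]pyrene without being cytotoxic or lifting vehicle values past 20–30%.
5. Test your extract dilutions with and without that pair, each arm against its own vehicle. Include benzo[a]pyrene at roughly 0.04–1.14 µg/cm² as a reference.
6. Confirm metabolic competence through CYP1A1 induction. Check apical lactate dehydrogenase and barrier resistance, especially at high doses.

An inhibitor-dependent signal supports excision repair but cannot identify the adduct. Ethyl methanesulfonate should be positive either way, so it cannot show that your inhibitors worked.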